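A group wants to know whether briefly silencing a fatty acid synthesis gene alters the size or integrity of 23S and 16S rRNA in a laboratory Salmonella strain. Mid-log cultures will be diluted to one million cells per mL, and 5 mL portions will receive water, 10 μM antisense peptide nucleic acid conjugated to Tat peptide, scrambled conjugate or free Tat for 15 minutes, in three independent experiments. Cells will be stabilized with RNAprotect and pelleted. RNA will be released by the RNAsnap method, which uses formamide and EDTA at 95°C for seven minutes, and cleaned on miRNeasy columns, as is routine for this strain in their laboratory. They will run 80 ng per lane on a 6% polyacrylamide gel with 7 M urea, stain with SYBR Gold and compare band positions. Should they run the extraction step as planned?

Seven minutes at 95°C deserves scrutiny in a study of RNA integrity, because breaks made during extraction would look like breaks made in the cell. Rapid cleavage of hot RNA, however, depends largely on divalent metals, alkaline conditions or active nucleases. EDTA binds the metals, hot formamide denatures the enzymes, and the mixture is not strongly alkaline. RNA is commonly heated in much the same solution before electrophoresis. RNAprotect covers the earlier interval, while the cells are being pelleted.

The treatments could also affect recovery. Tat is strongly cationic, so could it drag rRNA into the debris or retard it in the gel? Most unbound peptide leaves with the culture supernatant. One might expect the denaturants and columns to deal with the rest, but experimental results indicate that cleanup is no guarantee. Salmonella treated with Tat conjugate at this dose can yield clearly displaced 23S and 16S bands after hot formamide lysis, whether the sequence is antisense or scrambled. With lysozyme lysis and the same columns, the bands run normally. This is an empirical point from a narrow range of conditions, and its mechanism has not been established.

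Those conditions match the plan, however, and the artifact would fall on the very measurement being made. The scrambled control would show that a shift was not sequence specific, but a real change could still be hidden beneath it.

The group should therefore replace RNAsnap throughout. Each RNAprotect pellet should get five minutes at room temperature in TE, pH 8.0, containing 0.5 mg/mL lysozyme, then 3.5 volumes of RLT buffer and absolute ethanol to a final 60% before the miRNeasy column. Splitting one extra culture treated with scrambled conjugate between the two lysis methods would show whether the artifact occurs in their hands, since a shift confined to the formamide half must come from extraction.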